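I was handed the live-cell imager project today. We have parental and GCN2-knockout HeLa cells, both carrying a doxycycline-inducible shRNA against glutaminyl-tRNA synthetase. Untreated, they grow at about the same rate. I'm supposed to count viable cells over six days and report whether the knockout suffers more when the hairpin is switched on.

The obvious move is saturating doxycycline. But this enzyme is essential, and removing nearly all of it could kill both lines alike, hiding whatever protection GCN2 offers. I need partial depletion. I'll run a doxycycline dilution series on parental cells and keep two doses that reduce growth modestly, since I have no established dose to borrow. Then I'll compare 1 − (induced count / uninduced count) between lines, checking for similar knockdown by qRT-PCR. If both cultures collapse together, I'll go lower before reporting no effect.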